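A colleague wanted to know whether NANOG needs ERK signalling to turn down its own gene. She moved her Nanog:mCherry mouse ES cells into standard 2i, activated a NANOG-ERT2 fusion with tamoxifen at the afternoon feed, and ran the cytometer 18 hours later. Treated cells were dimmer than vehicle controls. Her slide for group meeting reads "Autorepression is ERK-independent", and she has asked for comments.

Mouse ES cells in 2i regain phospho-ERK from about 8 hours after feeding, because CHIR99021 raises it despite 1 µM PD0325901, even without NANOG activation. Over half of her assay may therefore have run with ERK active.

She should withhold the claim and repeat the tamoxifen and vehicle comparison after two passages in serum/LIF with PD0325901 alone. There, suppression should last and autorepression should vanish, reversing her conclusion. Since other groups' findings are mixed, she should also compare both media on one phospho-ERK blot spanning the 18 hours.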